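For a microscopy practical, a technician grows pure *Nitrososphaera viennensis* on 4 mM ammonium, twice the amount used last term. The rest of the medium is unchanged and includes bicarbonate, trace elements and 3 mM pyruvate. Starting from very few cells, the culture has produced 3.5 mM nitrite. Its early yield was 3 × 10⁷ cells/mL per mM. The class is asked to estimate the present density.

Nitrite reflects cell number only while oxidation and growth remain coupled.

**When can they separate?** They can part when peroxide scavenging exhausts the pyruvate, halting division while oxidation carries on. The working precaution is to supply at least half as much pyruvate as ammonium.

**Does that concern apply here?** It does not, because 4 mM ammonium calls for 2 mM pyruvate, and this medium supplies 3 mM.

**What is the density?** The ordinary conversion holds, so 3.5 × 3 × 10⁷ gives approximately 1 × 10⁸ cells/mL.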